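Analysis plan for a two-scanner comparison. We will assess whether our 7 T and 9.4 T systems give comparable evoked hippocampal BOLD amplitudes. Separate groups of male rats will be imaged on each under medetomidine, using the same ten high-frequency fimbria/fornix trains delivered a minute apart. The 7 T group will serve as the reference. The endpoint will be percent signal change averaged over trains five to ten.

This preparation yields either sustained or transient first hippocampal responses, and sustained sessions have larger late amplitudes. Unequal proportions could therefore be mistaken for a scanner difference.

An analyst masked to scanner will overlay baseline-normalized traces from the stimulated dorsal hippocampus and classify each by recovery before the second train. Counts will be tabulated per scanner. We will pool if one pattern appears or the reference classes closely agree. Failing that, we will first attempt a within-class scanner comparison. Since its advantage remains to be demonstrated, the pooled estimate will accompany it.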